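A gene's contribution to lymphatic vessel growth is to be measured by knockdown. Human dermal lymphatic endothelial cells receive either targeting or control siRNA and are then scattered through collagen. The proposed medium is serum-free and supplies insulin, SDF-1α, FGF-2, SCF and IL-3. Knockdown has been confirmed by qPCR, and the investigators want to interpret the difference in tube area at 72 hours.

Start from what the endpoint records. Single cells begin with no tubes, so:

Final tube area = area formed − area lost.

A knockdown can reveal reduced formation only if controls build and retain tubes. With these factors alone, lymphatic cells chiefly yield cords that apparently dismantle themselves. Both groups would therefore score low, whatever the gene does.

It follows that the medium must favor lumen opening and limit loss throughout assembly. Contractility and regression signals are plausible, though unproven, targets. From the first feed, accordingly, supplement the factors with 10 µM forskolin plus 100 µM IBMX to elevate cyclic AMP, 10 µM SB239063 to block p38, and 10 µM tubacin to block HDAC6. Refresh everything at 48 hours. Controls should then branch and open by 72 hours, without VEGF-C or phorbol ester.

Since cords also occupy area, verify lumens in CD31 confocal sections. Since one endpoint cannot separate the two terms, record movies from seeding. The drugs may conceal a phenotype, and their benefit is unquantified, so retain factors-only wells and treat null results cautiously.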